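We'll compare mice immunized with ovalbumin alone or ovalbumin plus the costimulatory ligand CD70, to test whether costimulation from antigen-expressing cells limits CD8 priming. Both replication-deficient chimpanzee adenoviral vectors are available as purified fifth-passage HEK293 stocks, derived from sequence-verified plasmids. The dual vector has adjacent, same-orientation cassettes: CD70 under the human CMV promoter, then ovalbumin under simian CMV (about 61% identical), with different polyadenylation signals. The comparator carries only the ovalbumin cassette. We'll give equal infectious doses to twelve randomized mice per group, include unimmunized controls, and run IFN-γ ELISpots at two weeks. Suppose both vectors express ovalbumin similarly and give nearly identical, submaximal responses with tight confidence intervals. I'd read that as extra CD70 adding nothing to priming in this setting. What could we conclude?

Your design deals with the usual weaknesses of a null result. Submaximal responses leave room for improvement, tight intervals exclude a large effect, and similar ovalbumin expression makes it unlikely that reduced antigen is masking a benefit. But your reading also requires that the dual vector delivered CD70, and the evidence for that is the plasmid sequence.

A plasmid is a good guide to a viral stock as long as the genome stays stable during amplification. Yours has been through five passages with two related promoters in the same orientation, and adenoviruses recombine readily while replicating. An overall identity of 61% makes that much less likely than with duplicate promoters, but recombination depends on local stretches of matching sequence, which related CMV enhancers can retain. Even a rare deletion could spread over successive passages if the shorter genome, or relief from making CD70, gave it a growth advantage.

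Consider what a crossover between those promoters would leave. It would remove CD70 and its polyadenylation signal, placing intact ovalbumin behind a hybrid CMV promoter. Using different polyadenylation signals does not prevent this. The product would purify with the intended virus, count toward the infectious titer and probably express ovalbumin normally. It would be almost the same as your comparator, so similar expression and nearly identical ELISpots are just what it would produce. I can't say this has happened, but none of your measurements separates it from CD70 having no effect.

Before immunizing, I would therefore make two checks on the actual fifth-passage stock. First, examine its DNA by restriction digest against the plasmid, or by long-read sequencing across both cassettes, to estimate the intact fraction. A positive PCR for CD70 would not suffice, because a small intact minority would give one. Second, infect non-complementing, CD70-negative cells and confirm by flow cytometry that most ovalbumin-positive cells display surface CD70. If either check fails, remake the vector, using unrelated promoters if the cassette was deleted.

If both pass, run the comparison as planned, and your result would support the conclusion that extra CD70 adds little to the two-week IFN-γ response at this dose. Until then, it would show only that the two stocks are similarly immunogenic.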